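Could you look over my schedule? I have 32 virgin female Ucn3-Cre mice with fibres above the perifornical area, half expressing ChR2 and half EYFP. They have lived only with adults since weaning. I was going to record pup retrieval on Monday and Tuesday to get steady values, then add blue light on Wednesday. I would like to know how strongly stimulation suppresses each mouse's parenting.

Please change Monday's session before any pups go in. A single first encounter without stimulation can establish parenting that these neurons no longer override, so by Wednesday your susceptible mice could look resistant. Counterbalancing would put half the cohort at that risk, and a quick retrieval screen would put all of it at risk.

1. Keep every female away from pups until Monday, including during room and tether habituation.
2. Use light ON on Monday, OFF on Tuesday and ON on Wednesday. Give the EYFP mice exactly the same treatment.
3. Place two pups, one to four days old, across the home cage from the nest. Remove them five minutes after first snout contact, or at once if either is bitten.
4. Score the number retrieved, retrieval latency, nest time with pups and investigation bout length. Censor the latencies of non-retrievers and keep those mice.
5. Analyse the group-by-session interaction. Expect EYFP mice to get better with practice and ChR2 mice to fall back on Wednesday. Monday's difference and the overall group effect may be negligible.
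6. Calculate d = Tuesday − Wednesday for both fraction retrieved and fraction of time in the nest with pups. Convert each to z = (d − mean EYFP d) / s, with s the pooled within-group standard deviation of d. Average the pair, reading higher values as stronger suppression.
7. Verify that the controls did improve, and rule out movement, viral expression and fibre position as explanations. Compare the groups on Tuesday too, since carryover from Monday would make the scores too small.

The individual score has not been validated. Treat it as a trait only if it varies more in ChR2 mice and matches their latency changes. Support for the order effect is also limited, and clearest for latency, so compare both starting orders if you can get extra animals. Finally, Wednesday's deficit could reflect acute stimulation, accumulated stimulation or both.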